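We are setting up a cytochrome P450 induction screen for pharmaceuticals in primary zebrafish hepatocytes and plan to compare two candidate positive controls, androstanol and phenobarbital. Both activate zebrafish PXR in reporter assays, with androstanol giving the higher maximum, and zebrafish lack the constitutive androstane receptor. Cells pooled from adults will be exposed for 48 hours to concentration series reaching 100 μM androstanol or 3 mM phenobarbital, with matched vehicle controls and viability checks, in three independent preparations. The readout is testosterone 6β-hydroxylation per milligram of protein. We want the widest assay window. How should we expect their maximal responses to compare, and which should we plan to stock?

The reporter ranking will carry over only if both compounds remain available to the receptor and enzyme activity faithfully follows induction. The absence of the constitutive androstane receptor removes phenobarbital's usual mammalian route, but it activates zebrafish PXR, so that does not rule it out. It also makes androstanol's inverse agonism at that receptor irrelevant. Your vehicle and viability controls cover solvent effects and overt toxicity.

Exposure is a bigger difference. Reporter assays generally use cell lines with little metabolic capacity, whereas primary hepatocytes readily oxidize and conjugate steroids. Androstanol has a free hydroxyl group suited to glucuronidation or sulfation, and its poor solubility limits how far you can compensate with dose. Its concentration could fall substantially over 48 hours. Phenobarbital is soluble and slowly metabolized, and at 3 mM should persist throughout. A weaker agonist present for two days can produce more enzyme than a stronger one that disappears early.

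The readout differs too. Luciferase reports transcription without having to process a steroid, while your assay needs a P450 to bind testosterone. Any androstanol retained in the cells or their membranes could compete for that site and mask induction, particularly at the top concentrations where depletion matters least. Phenobarbital should wash out more readily. Neither depletion nor competition would show up in viability checks, and both work against androstanol.

I would therefore expect phenobarbital to match or exceed androstanol's maximal response, although this is an inference from their chemistry, without measured clearance or inhibition in your cells, and both windows may be modest. Plan to stock phenobarbital. Wash the cells before adding testosterone, and hold the bulk order until your three preparations confirm a usable window.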